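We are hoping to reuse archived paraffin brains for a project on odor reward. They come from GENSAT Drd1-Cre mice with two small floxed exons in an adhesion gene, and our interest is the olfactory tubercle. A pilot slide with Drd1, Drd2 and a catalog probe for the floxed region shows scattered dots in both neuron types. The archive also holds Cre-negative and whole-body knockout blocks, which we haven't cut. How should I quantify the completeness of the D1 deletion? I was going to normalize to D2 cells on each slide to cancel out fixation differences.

Your reference cells come from a GENSAT Drd1-Cre animal, so they may have lost the transcript themselves. In the neighboring accumbens shell, this driver can remove a floxed gene's mRNA from most D2 neurons. Similar signal in both types could therefore mean failed deletion or extensive loss in both, and your ratio cannot distinguish them. Low adult receptor co-expression is no safeguard, because even brief earlier Cre activity deletes permanently. The evidence is narrow and may not extend to your allele or region, so cut the other blocks.

1. Match all three genotypes for fixation and storage, using several animals each. Check RNA quality with a housekeeping probe, and run them together with both cell markers.
2. Ask the supplier for the probe's coordinates. Probes for small deletions may extend into retained exons. Test for a surviving shortened transcript by RT-PCR across the deletion, preferably from frozen knockout tissue.
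3. Choose intensity and dot-count thresholds that separate Cre-negative from whole-body knockout tissue. Accepting single dots can make roughly a fifth of null cells positive, so your scattered dots may be background.
4. Lock the thresholds and score coded slides, recording positive fractions for D1 and D2 cells in each animal.
5. For each type, subtract the null fraction from the conditional fraction. Divide by the Cre-negative fraction minus the null fraction. This estimates retention, and one minus the D1 value is the completeness you wanted.
6. Examine D2 retention before going further. A value near one, with D1 near zero, supports selectivity. If both are low, report loss in both populations. These mRNA counts cannot tell developmental recombination from indirect downregulation.

With loss in both, an odor phenotype cannot be assigned to D1 cells alone. Even a normal D2 knockout would leave open a need for combined loss. You could test that with deletion confined to adult D1 cells, checked by these same steps.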